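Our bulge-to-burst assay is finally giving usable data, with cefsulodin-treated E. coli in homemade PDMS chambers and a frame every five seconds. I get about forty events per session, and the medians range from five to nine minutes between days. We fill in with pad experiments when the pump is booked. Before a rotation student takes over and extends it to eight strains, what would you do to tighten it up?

I'd pin down the day-to-day variation first, because a spread of five to nine minutes could swamp strain differences. Some is sampling noise with forty events, so bootstrap each session's median to see how much. Also separate the pad and chamber results, since their mechanics differ and flow can lengthen bulge lifetimes, and use only chambers for the strain comparison.

- Run your current strain as a reference in every session, ideally in a parallel lane, and rotate lane assignments.
- Fix the culture history, harvesting at an OD600 of 0.2 to 0.3 after at least five exponential doublings.
- Use one batch of medium, since osmolarity and magnesium affect bulge survival, and make cefsulodin fresh.
- Keep chamber height, flow and illumination constant, and measure temperature at the chip.
- Define bulge onset and rupture with example images. Follow every bulge, counting survivors and lost cells as censored.
- Check that your longest-lived bulges stay attached. Flow can detach bulges, which stop growing and persist, though this may not happen in your setup. If it does, score detachment as its own outcome and report its frequency per strain.
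- Plan at least three independent days per strain, treating days as the replicates. Extra days will help more than faster imaging.
- Measure each strain's MIC and growth rate, so that differing sensitivity isn't mistaken for bulge stability.

For the handover, write a one-page protocol and have the student score two of your movies blind, then run the reference strain twice. Once their numbers agree with yours, add the new strains two or three at a time.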